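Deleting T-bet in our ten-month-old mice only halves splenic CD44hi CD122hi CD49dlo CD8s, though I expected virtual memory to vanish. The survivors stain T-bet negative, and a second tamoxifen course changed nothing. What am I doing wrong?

Probably just the gate, since the negative stain and ineffective second course argue that deletion worked. That gate includes Ly49+ regulatory CD8s, which peak around this age and appear to need Eomes but not T-bet, so they could hide a much larger virtual memory loss. This may not hold everywhere, so check in your next cohort:

1. Split the gate with anti-Ly49 (clone 14B11). Mostly Ly49+, Helios-enriched survivors would fit.
2. Stain Eomes, which can sustain CD122 without T-bet, and compare CD122 intensity with tamoxifen-treated controls, ideally Cre-positive and age-matched.
3. Count both fractions in spleen, nodes and marrow, since T-bet loss can alter trafficking through CXCR3.
4. Compare roughly two and eight weeks after deletion to distinguish a plateau from a slow decline.

If Ly49-negative cells persist and you need them gone, try deleting Eomes as well or blocking IL-15, though blockade also depletes NK cells. Test the survivors with overnight IL-12 plus IL-18 first, as their IFN-g response may already be impaired.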